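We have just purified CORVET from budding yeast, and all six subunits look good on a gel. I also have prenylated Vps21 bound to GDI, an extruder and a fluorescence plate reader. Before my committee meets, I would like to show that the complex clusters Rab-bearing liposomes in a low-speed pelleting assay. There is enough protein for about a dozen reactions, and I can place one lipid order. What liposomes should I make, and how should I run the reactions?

Most people would copy a HOPS vacuole-mimic recipe containing 1–2 mol% PI3P. That can make good CORVET look dead, because efficient tethering needs about 10 mol%. Order enough for that level and take the difference out of PC.

In mol%, mix 37.6 PC, 18 PE, 4.4 PS and 2 PA, all dilinoleoyl, with 10 long-chain PI3P, 18 soy PI, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. Keep everything, since high PI3P does not rescue plain PC/PE or a palmitoyl-oleoyl background.

Extrude to 100 nm. Load one Vps21 per 1,000 lipids with 1 mM GTP and 20 mM EDTA for 30 minutes at 30 °C, then add 25 mM magnesium chloride. Incubate 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C, and spin for 5 minutes at 2,500 × g. The tethered fraction is 1 − (supernatant fluorescence / pre-spin fluorescence). Include buffer-only and Rab-free controls.

The evidence for this working level is limited, so titrate PI3P when you have more protein.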